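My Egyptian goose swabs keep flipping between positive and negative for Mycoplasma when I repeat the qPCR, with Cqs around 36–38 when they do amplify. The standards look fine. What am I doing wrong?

Probably nothing. At Cq 36 to 38 you usually have only a few copies per reaction, so some wells receive a target and others miss out by chance. Standards can look perfect because they mostly sit well above that range.

Do rule out low-level contamination, which looks identical. Run eight or so no-template controls plus your extraction blanks, since a single negative can easily miss it. If any amplify, replace the water and reagent aliquots, set up away from the standards, and re-extract if only the extraction blanks are affected. If you use SYBR, compare melt peaks with the standard too, as late signal may be primer dimer.

On the same plate, test a few samples neat and at 1:5 with a spiked control. A delayed spike that recovers on dilution means inhibition, which calls for a cleanup.

If those checks are clear, get more target into each well by using 5 µl of template or eluting in a smaller volume, and run triplicates. Fix your rule beforehand, for example two of three wells for a positive and one for inconclusive. About 20 replicates at each of a few low standard concentrations will establish your 95% detection limit.

Report these birds as low-level detections without copy numbers. Where an individual result matters, reswab both the choana and cloaca.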